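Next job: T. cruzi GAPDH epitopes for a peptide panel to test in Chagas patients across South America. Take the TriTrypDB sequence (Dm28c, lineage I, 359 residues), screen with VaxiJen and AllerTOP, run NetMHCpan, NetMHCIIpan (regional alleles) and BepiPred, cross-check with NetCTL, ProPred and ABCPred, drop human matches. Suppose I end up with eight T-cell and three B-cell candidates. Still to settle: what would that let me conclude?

The HLA predictors were trained largely on peptide binding and elution data. They rely on ordinary, unmodified peptides and adequately represented alleles. GAPDH suits the first assumption, although predictions for rare Indigenous alleles will be less certain. The tools also assume that the protein reaches the immune system. This enzyme is glycosomal, so it may be presented less efficiently than secreted antigens, but it is abundant and released when parasites die. Linear B-cell predictions are weaker, since many antibodies recognise folded surfaces.

Using one sequence assumes conservation. That would fail for the variable surface families of T. cruzi, but GAPDH is a constrained housekeeping enzyme. Lineage differences would have to affect many of the eleven peptides to undermine the panel, and only occasional substitutions are likely. A quick alignment would identify them.

Conservation also extends to Leishmania and T. rangeli, which filtering against human sequences does not address. This matters if responses are later claimed to be Chagas-specific.

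The result would be eleven reasonable candidates, probably shared across lineages and suitable for testing. Agreement between predictors would not establish recognition, protection or diagnostic value. Recognition needs T-cell assays in HLA-typed patients and peptide serology, with endemic uninfected and leishmaniasis controls.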